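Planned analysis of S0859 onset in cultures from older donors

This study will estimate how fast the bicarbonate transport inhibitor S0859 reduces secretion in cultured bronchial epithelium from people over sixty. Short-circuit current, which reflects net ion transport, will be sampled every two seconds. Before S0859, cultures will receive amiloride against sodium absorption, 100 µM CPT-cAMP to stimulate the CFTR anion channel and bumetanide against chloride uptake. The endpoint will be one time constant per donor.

Fitting windows will be set donor by donor. S0859 drives a small, brief upswing before the decline in cultured human bronchial epithelium, and including it can bias a decay fit.

Matched cultures from each donor will additionally receive 10 µM CFTRinh-172 to block CFTR, then S0859 or solvent. With secretion positive, we will time any upswing and try fitting test recordings after it ends. The model will be I(t) = I∞ + A·exp(−t/τ), for plateau I∞, amplitude A and apparent time constant τ. If the controls match and test recordings lack an upswing, fitting will begin after mixing. Controls that remain below baseline contain real inhibition and will never be subtracted.

A co-investigator asks, "Are we certain that starting late will give us the right number?"

No. It avoids the visible upswing, but it has not been shown to recover the true kinetics. We will therefore refit from a still later start and keep τ only where it is stable. Where it changes, or the transient masks most of the decline, we will report that donor's plateau drop alone.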